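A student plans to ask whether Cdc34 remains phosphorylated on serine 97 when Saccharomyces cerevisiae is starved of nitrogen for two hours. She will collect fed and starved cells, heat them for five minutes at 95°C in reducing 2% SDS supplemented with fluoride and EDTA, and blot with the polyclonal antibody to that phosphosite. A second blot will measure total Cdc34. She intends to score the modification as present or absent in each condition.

Question 1. Suppose total Cdc34 is visible in both samples but the phospho-blot is empty. What has she learned about starvation?

Answer. She has learned nothing about its effect on this site. Her extraction gives no phosphoserine 97 signal with this antibody even from cells that carry the modification, and fluoride and EDTA do not prevent the loss. Glass-bead lysis reveals the band without enrichment. At the bench she could fairly say, "I suspect the heating, though maybe I'm leaving that pool in the cells or giving phosphatases a moment to work."

Question 2. How should she prepare the samples instead?

Answer. She should pellet the cells at 4°C, freeze them immediately in liquid nitrogen, and then wash the pellets in water. Each goes into 300 µl of buffer containing protease inhibitors, 50 mM Tris-HCl pH 7.5, 150 mM NaCl, 5 mM EDTA, 1% Triton X-100 and 50 mM NaF. Next comes the decisive change, which is breaking the cells with 0.5 mm acid-washed glass beads in place of hot SDS. She continues until protein is near 5 µg/µl, generally three rounds of a minute each, and checks the concentration in both samples. She adds Laemmli buffer to about 50 µg and loads it unheated, on the reasoning that "skipping the boil is the safer bet."

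Question 3. What would justify saying that starvation lowers phosphorylation?

Answer. She first needs a specific band in fed cells. One way to establish that is to show that it shifts when Cdc34 is truncated and is absent both from excess unphosphorylated recombinant protein and from a viable mutant without the site. She then compares equal loads of fed and starved extract with both antibodies. She should report a decrease only if phospho-signal relative to total Cdc34 falls reproducibly in the starved bead lysates.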